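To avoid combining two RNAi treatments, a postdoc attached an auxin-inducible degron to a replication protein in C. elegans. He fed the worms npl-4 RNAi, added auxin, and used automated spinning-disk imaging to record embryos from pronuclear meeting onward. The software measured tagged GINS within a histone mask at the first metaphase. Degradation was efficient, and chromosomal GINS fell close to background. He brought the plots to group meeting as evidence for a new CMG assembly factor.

Start the recordings at the end of meiosis II, with the female pronucleus beside the polar body in view. That is when failed assembly and failed activation look different, and the present movies begin too late to catch it. Efficient degradation does not rescue the metaphase measurement, since removing an activator can also leave little CMG in mitosis despite npl-4 RNAi.

Keep the auxin and drop the RNAi. Have the software follow the histone mask until decondensation, reporting both elapsed time and GINS intensity relative to nucleoplasm. Derive its cutoffs from undepleted embryos, assembly-defective dnsn-1 RNAi embryos and activation-delayed mcm-10 deletion embryos, all imaged with the same settings.

Without unwinding, the chromosomes stay condensed for longer, whichever step is blocked. Should GINS remain concentrated on them, the protein is probably an activator, and the next check is whether CDC-45 accompanies it. Validate that reporter, because mCherry can partly impair CDC-45. Should GINS stay off them while its nuclear level and origin licensing are normal, he will have evidence for the assembly role he proposed.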